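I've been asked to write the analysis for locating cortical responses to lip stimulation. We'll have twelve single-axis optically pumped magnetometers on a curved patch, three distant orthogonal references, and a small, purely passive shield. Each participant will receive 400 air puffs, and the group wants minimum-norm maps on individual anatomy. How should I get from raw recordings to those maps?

I'll be viewing a faint source through a narrow window, where nearby and distant sources look partly alike. Anything that rejects the distant ones will take some of my target with it. If I ranked methods by how much target survived, I'd always favour doing least, even when a more destructive method left it easier to distinguish.

That is the temptation with homogeneous field correction (HFC). It would remove the uniform part of the lip response along with uniform interference. But regression can leave so much interference that protecting the response could give me a noisier, misplaced maximum. For median nerve work on this setup, HFC can halve sensor amplitudes while improving signal-to-noise ratio (SNR) and localisation. For lips, that's a reasonable expectation to test.

I'll therefore start with HFC and let SNR decide. After notching the mains and filtering at 3–150 Hz, I'll remove bad channels and regress the references. From the n × 3 orientation matrix N, I'll form M = I − N pinv(N), multiply both data and lead field by it, and invert at rank n − 3. I'll stay at first order, since second order would consume eight dimensions. An otherwise identical run will omit HFC. I'll keep the corrected version, however small its traces, if sensor and source SNR improve across participants and the maximum sits near the face area.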